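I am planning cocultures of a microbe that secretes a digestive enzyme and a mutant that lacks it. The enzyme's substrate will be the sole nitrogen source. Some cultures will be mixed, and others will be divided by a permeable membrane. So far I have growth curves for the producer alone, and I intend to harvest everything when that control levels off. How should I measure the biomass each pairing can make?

The biomass in these cultures comes from nutrients that producers pay to release and both strains consume. Non-producers can therefore take the nitrogen needed to make more producers, even through a membrane.

Calculate their starting share across all connected liquid as f = DnVn / (DnVn + DpVp), where D is density, V is volume, and n and p mark non-producers and producers. At equal densities, a fourfold volume difference gives 0.2 or 0.8 depending on placement. For Bacillus on protein, that can separate robust growth from no measurable growth of either strain.

Results from other organisms are mixed, with some mixtures catching up late or exceeding pure producers. Test yours in one fixed layout at f = 0, 0.2, 0.5 and 0.8, using several substrate concentrations. Drop the common harvest date and follow each mixture to its own plateau, or you may score delay as lost yield. Sum density times volume across compartments.

If a pairing stays flat, compare it with producers facing cell-free medium, and repeat it with directly usable nitrogen.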